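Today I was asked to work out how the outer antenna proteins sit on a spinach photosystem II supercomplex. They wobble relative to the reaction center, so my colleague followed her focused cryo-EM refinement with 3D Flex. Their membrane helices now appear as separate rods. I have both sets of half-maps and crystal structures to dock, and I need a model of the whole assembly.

The routine is to trust the tightly masked FSC, but that discards the solvent, where a deformation model common to both halves may leave correlated noise. I need both unmasked curves, right out to Nyquist. If only the flexible one shows a high-frequency shelf or upturn, that map serves just for docking the antennae. I'll filter it to their local resolution, keeping well coarser than the shelf's beginning, and ignore side chains. The whole assembly then gets refined against her focused map under reference restraints. Absent that warning sign, I can refine against the flexible map to its local resolution.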